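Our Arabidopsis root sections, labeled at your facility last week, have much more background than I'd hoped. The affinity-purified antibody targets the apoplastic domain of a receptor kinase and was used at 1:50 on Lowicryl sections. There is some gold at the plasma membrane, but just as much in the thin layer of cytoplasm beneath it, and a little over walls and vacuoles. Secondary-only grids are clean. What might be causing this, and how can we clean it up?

My best bet is that 1:50 is too concentrated, although some of that cytoplasmic gold may be real. Clean secondary-only grids point to the primary, leaving three explanations worth considering.

1. The primary is binding nonspecifically, which best explains the wall and vacuole label. Try 1:100, 1:250 and 1:500 overnight at 4 °C. Block for 30 minutes in 1% BSA with 5% normal serum from the secondary's host, add 0.05% Tween 20 to the diluent, and wash six times for five minutes. If background persists, raise the NaCl in the washes to 0.3 to 0.5 M. Never let the grids dry between drops.

2. You are detecting receptor in transit. Receptor kinases pass through the ER, Golgi and endosomes, all squeezed against the plasma membrane in vacuolated cells, and are degraded in the vacuole. Look at meristem cells, where there is room to see whether the gold follows organelles, and score any such pool separately.

3. Some membrane label only looks cytoplasmic. Two antibodies can leave gold 20 to 30 nm from the epitope, on either side of the membrane on a section. Count that band as membrane, using only crisp cross-sections. This cannot explain deeper gold or a strong bias toward the cytoplasm.

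The quickest check uses your existing images. Measure the distance from the membrane for about 200 particles, and compare gold per square micrometer over deeper cytoplasm, mitochondria and nuclei. A peak at the membrane with extra gold over vesicles suggests real label, while similar densities everywhere suggest background.

The deciding experiment is to run the dilutions on wild type and a protein-null mutant together, since whatever remains in the mutant is background. Choose the dilution with the best ratio between them. If the mutant still labels, preadsorb the antibody with an acetone powder of mutant seedlings. Failing that, use anti-GFP on a native-promoter tagged line, with untagged roots as the control.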